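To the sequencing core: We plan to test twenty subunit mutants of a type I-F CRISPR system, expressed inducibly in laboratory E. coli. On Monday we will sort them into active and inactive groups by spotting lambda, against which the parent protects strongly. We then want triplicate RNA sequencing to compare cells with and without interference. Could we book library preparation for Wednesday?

Please hold that date. Your groups depend on a pass mark that suits the parent, and capable variants falling short of it will look inert. Membrane biochemists meet this with CORVET, a complex that links vesicles: it seems inactive on a lipid recipe adequate for its less demanding relative.

Your "inactive" group could likewise contain interfering cells, blurring the comparison however many libraries we make. In type I-E, plaquing can hide residual interference completely, probably because infection keeps recurring as a plaque grows. I can only suspect that for I-F.

Assign the groups by transformation first. Induce before preparing competent cells, then give three independent batches about 10 ng each of target, escape-mutant and empty plasmids. Include the parent, a no-spacer baseline and a known weakened variant, which should reveal whether plasmids detect what lambda misses. Count any reproducible, target-specific drop below baseline as activity, repeat ambiguous mutants, and then book.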